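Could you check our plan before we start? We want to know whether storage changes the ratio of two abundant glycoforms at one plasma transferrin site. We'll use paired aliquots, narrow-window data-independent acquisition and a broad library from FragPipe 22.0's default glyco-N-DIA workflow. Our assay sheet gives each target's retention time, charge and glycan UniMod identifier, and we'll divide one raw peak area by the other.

Your measurement depends on a list with an entry condition, and such lists silently omit real things that don't meet it. This workflow exports only glycans with UniMod identifiers, shedding close to half of plasma identifications, which further runs won't recover. Someone seeking maximum coverage would do better searching the spectra directly in Byonic.

Your library will probably lose glycans too. However, both targets have identifiers, and their ratio uses no total to which the missing forms would contribute. The omission changes neither numerator nor denominator. Keep the default library, run the paired aliquots and compare the ratios as planned.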